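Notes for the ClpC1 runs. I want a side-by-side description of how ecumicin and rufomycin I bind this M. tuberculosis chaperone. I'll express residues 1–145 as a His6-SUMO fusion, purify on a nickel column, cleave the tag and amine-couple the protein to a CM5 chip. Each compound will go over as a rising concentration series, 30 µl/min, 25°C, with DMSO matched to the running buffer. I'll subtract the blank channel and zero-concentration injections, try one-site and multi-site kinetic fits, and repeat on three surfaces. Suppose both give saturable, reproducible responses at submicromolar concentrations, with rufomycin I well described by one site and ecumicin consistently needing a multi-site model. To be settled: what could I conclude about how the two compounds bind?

Saturable, reproducible responses after double referencing, with DMSO matched, indicate specific binding to the immobilized domain.

The point to weigh is that amine coupling attaches protein in several orientations, which can make a single site look like several. If the surfaces were generally heterogeneous, however, rufomycin I should also fit poorly. It behaves as a one-site ligand on the same three surfaces, so the extra complexity most likely belongs to the ecumicin interaction.

A multi-site model has more parameters, and its better fit does not by itself count sites or distinguish cooperativity from a conformational step. The existing runs offer a useful estimate of the count, because saturation response scales with bound mass. Ecumicin is roughly 1.6 kDa and rufomycin I roughly 1.0 kDa, so equal numbers bound would give an Rmax ratio near 1.5, while two ecumicins per rufomycin would give about 3.

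For the comparison, report the association rate, dissociation rate and KD for rufomycin I, and the apparent constants for each ecumicin component with the model named. Give the spread across surfaces and the mass-normalized Rmax for both.

The conclusion is that both compounds bind directly to the ClpC1 N-terminal domain at submicromolar concentrations, but in different ways. Rufomycin I behaves as a simple 1:1 ligand, whereas ecumicin binds in a more complex manner consistent with more than one molecule per domain.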